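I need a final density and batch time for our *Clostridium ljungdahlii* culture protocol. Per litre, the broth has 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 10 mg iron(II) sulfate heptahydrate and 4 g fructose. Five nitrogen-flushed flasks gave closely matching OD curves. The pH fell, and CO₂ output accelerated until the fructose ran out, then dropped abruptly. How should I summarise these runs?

Report the mean and standard deviation of final OD and time to fructose exhaustion across your five flasks. Such figures can understate performance when yeast extract and tryptone are the only iron sources, in which case metabolism levels off with sugar still present. Your recipe already adds about 36 µM iron, comfortably above the roughly 20 µM needed for this much fructose, and your CO₂ pattern indicates ordinary carbon exhaustion. Use the abrupt drop to time each batch, list the medium, temperature and starting OD, and put the values in your protocol.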